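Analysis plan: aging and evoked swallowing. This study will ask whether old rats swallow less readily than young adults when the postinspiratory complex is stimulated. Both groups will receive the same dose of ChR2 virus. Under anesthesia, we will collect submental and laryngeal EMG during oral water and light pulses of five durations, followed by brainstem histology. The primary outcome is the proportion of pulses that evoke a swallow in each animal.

Before comparing ages, we will split two-channel responses by peak order and by regressing burst duration on pulse duration within each animal and pattern. Swallows must peak submentally first, outlast short pulses and hold a steady duration. Larynx-first responses that remain within the pulse and lengthen with it will be reported separately as atypical.

Sparse, uneven expression can generate these lookalikes, so counting all coactivation could mask or mimic an age effect. Because support is preliminary and limited to anesthetized mice, we will check classifications against water swallows and blinded counts of transfected neurons per side.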